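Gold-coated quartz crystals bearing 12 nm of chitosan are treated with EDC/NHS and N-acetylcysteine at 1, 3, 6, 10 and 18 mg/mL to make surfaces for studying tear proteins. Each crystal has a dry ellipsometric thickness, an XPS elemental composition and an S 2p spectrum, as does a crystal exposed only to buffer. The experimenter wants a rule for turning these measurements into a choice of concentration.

Exclude damaged films before comparing sulfur. The reason follows from where the signal originates:

S(total) = S(162) + S(164) + S(168–169).

These terms, labeled by binding energy in eV, represent gold thiolate, thiol or disulfide, and oxidized sulfur or buffer residue. Grafting increases the second. Excess thiol apparently also displaces adsorbed chitosan and binds gold, increasing the first. Success and damage therefore both raise the total.

An independent measure must separate them. Gold photoelectrons crossing a uniform film of thickness d, at normal emission, follow approximately

I = I₀ exp(−d/λ),

where I₀ is the bare-gold intensity and λ is a few nanometers. An intact coating thus nearly hides the gold, while thinning reveals it steeply. Sulfur is a weak signal, so damage can show before thiolate does.

Hence, reject crystals that are thinner than the buffer control, with rising gold supporting detachment, and any showing thiolate. Subtracting S(162) cannot salvage them, because the remainder need not be attached to chitosan. For the rest, calculate

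S(164) = S(total) × the 164 eV area fraction,

and choose the lowest concentration where it plateaus.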